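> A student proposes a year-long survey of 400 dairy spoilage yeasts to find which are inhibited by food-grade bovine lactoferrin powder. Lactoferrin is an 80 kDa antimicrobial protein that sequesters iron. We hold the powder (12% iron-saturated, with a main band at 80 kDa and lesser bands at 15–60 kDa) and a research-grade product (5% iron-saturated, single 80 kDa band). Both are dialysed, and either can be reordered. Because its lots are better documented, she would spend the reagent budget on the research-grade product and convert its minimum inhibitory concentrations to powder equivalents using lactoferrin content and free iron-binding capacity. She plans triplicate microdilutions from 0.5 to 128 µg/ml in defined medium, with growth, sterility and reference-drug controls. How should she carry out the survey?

Her reported number would be the concentration of powder that stops a yeast growing, calculated without that yeast ever meeting the powder. The conversion holds only if intact lactoferrin and its free iron sites account for inhibition in both products, so I would ask what could change potency while leaving those measurements alone.

Iron saturation hardly separates them. The products have 88% and 95% of their sites free, a difference far smaller than one twofold dilution. Salts and small additives could matter in principle, but both products are dialysed, which largely removes that explanation. Her growth, sterility and drug controls will show that the assay works, though they cannot show that the products are interchangeable.

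That leaves the bands at 15–60 kDa, which are seen only in the powder and have survived dialysis. They could be lactoferrin fragments or other milk proteins that purified with it. There is experimental evidence, though limited, that cleaving lactoferrin can expose cationic regions that damage fungal membranes much more potently than the intact protein, independently of iron. Some basic milk proteins are antimicrobial too. The gel does not establish that these particular bands are active, but a minor component could supply most of the powder's effect.

If so, the purer product might leave many yeasts growing at 128 µg/ml even though the powder inhibits them. No conversion can recover an endpoint that was never reached. Nor would calibrating on a few strains be dependable, because sensitivity to membrane damage and sensitivity to iron starvation need not vary together across 400 yeasts. She could spend a year producing reproducible negatives about the wrong material.

Better lot documentation does not compensate for that risk, especially when the powder can be reordered. I am unsure what causes its activity, but confident about which product to test.

She should spend the budget on enough of a single food-grade lot for the whole survey and run her planned triplicates and controls directly on it, reporting concentrations by powder mass. Early on, she should also test a dozen diverse yeasts against a second powder lot, since those minor components may vary between batches.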